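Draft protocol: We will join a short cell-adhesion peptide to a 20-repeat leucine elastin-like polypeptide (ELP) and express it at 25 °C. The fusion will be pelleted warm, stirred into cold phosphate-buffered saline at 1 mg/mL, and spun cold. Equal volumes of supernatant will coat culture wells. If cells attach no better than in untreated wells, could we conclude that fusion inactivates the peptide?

Comments: The activity test follows a purification step whose waste is never inspected. Steps meant to remove coarse material can also remove the wanted material, as when fibrous water prefilters catch bacteria much smaller than their rating, probably within the fibres. Here, undissolved fusion would join the cold pellet. The wells would receive little protein, and a working peptide could be written off.

Short, hydrophobic ELPs can stay aggregated well below where they assembled, although longer ones redissolve. Published experience is mixed, and the added peptide may change matters, so treat this as a suspicion to test.

1. Keep time above the transition temperature short, and chill the warm pellet at once.
2. Resuspend ice-cold, below 0.4 mg/mL if practical.
3. Bath sonicate on ice for an initial 30 minutes before spinning cold.
4. Compare pellet and supernatant on a gel, and repeat sonication if the fusion sediments.
5. Coat with a measured concentration of dissolved fusion before judging activity.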